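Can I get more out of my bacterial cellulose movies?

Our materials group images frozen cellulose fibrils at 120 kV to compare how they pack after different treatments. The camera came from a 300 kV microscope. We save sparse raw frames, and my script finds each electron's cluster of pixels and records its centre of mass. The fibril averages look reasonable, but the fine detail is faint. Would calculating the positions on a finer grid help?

Best answer: A finer grid cannot fix a position that is wrong. In big clusters, a dim tail, probably left by a backscattered electron, draws the centre of mass away from the impact. Simply choosing the brightest pixel does better for those clusters.

The best option is to retain their outlines. After gain correction and thresholding, count the connected pixels, N, in each cluster. If N is below five, keep your present sub-pixel position. Otherwise, give each member pixel 1/N of a count. Every electron still totals one, but the uncertain ones put less noise into the fine detail.

This advice rests on one camera model, so test it on your fibrils. Hold segments and alignments constant, and make half-set averages for each cluster size at equal event counts. Move the boundary to where their Fourier correlation, C, falls sharply. Then compare 2C/(1 − C) between the old and new scripts using all events. If it rises, rerun everything from motion correction, since alignment can benefit too.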